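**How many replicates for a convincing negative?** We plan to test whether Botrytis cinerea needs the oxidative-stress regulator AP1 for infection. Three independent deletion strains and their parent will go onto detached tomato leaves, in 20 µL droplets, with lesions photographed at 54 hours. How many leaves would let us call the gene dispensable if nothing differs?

**Best answer:** Stray mutations are the usual objection, but your independent transformants cover that.

My concern is that a general negative would rest on one simplified setting. A function that matters under challenge looks unnecessary wherever the challenge is slight. In gut organoids, a compound can boost a regenerative response just after passaging yet seem inert later, probably because the signal it sustains has faded.

Your leaves may likewise ask little of the fungus, although a weaker oxidative burst in tomato is an untested explanation. More leaves would only sharpen an underestimate.

Detached tomato can largely hide detoxification defects, and losing AP1 does reduce virulence on attached bean and Nicotiana benthamiana, though not on Arabidopsis. Spread your replication over all four hosts simultaneously, using three runs, five plants per host and at least three inoculations per plant and strain. Fit strain, host and strain × host, accounting for run and plant, and report hosts separately if the interaction holds. For mutants impaired on Arabidopsis, check whether a burst-impaired line helps them more than the parent.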